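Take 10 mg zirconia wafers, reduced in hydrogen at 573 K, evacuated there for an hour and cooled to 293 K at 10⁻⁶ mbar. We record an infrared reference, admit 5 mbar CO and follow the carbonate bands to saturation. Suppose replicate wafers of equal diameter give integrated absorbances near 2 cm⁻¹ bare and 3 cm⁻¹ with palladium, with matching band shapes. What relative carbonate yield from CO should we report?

The ratio of band areas equals the ratio of carbonate formed only if the amount of oxide in the beam, the absorption coefficients and the effective optical path all cancel. Equal mass and diameter settle the first, since a typical palladium loading displaces only a few percent of the zirconia. Matching band shapes suggest the same mixture of species, and hence similar coefficients.

The optical path is less certain, because reduced palladium darkens the wafer and can suppress long, multiply scattered paths. However, each wafer's own reference removes simple broadband attenuation, and a thin wafer of fine zirconia scatters only modestly at 6–8 µm. A spurious 50% increase is unlikely at ordinary loadings with adequate transmission.

Residual CO or CO₂ could also form carbonate, but anything adsorbed during cooling is already in the reference. Afterwards, the dose exceeds the background pressure five-million-fold, so background gas is very unlikely to supply a third of the palladium wafer's signal.

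The relative yield to report is therefore about 1.5, or roughly 50% more carbonate formed per unit mass with palladium, at saturation under 5 mbar CO at 293 K after this pretreatment.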